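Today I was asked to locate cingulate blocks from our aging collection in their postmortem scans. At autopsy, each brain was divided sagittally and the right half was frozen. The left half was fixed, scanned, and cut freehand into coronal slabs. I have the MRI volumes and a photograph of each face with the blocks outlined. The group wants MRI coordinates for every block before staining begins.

Do cingulate blocks need anything special here? They can when a whole brain is scanned and then sliced. The fissure opens or closes, and the hemispheres probably slip past each other, so one cut lands at two MRI depths. That calls for a fit per hemisphere and a blend between them.

These specimens, though, were halved before scanning. Both images show the same lone hemisphere, with no partner to move against. One gently curved surface per face is the right model, and I will use it.

I will mask the tissue, reduce each grayscale photograph to MRI resolution, and match the images using modality independent neighborhood descriptors. A rigid search comes first, followed by an affine fit and sparse in-plane warping. Last, I will optimize in-plane and depth displacements together with generous bounds, because a freehand cut can still curve by several millimeters.

Before exporting coordinates, I will overlay the gray-white boundaries, look for implausible stretching, and measure error at a few landmarks that played no part in fitting.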